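Timing an enzymatic treatment

An isolated lymphatic vessel beats more slowly when sorbitol replaces some of the glucose in its bath, even with osmolarity unchanged. Sorbitol is included only to make up the osmotic balance, but it acts on the tissue, possibly through metabolism. Even the control runs slow.

Bulk ingredients are abundant enough for their minor effects to set the pace of an experiment.

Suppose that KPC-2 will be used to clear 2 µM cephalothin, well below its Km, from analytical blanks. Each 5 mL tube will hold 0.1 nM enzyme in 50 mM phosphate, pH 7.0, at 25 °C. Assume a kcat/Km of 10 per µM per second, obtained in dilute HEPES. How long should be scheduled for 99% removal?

The arithmetic gives a rate constant of 0.001 per second, or about 77 minutes. However, it assumes that the most concentrated ingredient does nothing. Like the sorbitol, phosphate slows the process that it supports, although here by competing for an active site. Blanks collected on schedule could retain about half their cephalothin.

Phosphate inhibits KPC-2 with a Ki near 7 mM. It multiplies Km by 1 + [phosphate]/Ki, about eight here, which could stretch the treatment to ten hours. Use 10 mM HEPES with 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. Compare rates at several buffer concentrations, holding ionic strength constant with NaCl, and set the timetable from the rate measured in the final mixture.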